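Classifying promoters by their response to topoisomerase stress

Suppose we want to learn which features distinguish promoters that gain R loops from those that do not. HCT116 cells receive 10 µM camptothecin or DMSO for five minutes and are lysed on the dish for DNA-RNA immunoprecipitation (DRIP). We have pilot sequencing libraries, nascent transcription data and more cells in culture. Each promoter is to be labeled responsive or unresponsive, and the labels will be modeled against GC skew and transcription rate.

Labels taken from this pilot could put responsive promoters in the unresponsive class. Camptothecin holds topoisomerase I (Top1) on cleaved DNA near the induced hybrids. SDS denatures the enzyme before it can rejoin the strand, leaving permanent nicks that probably allow hybrids to unwind during extraction. Brief gains can vanish and lasting ones shrink, so the model would partly describe which hybrids survive purification. DMSO samples have few such nicks and cannot cancel the error.

Prepare new samples, giving Top1 time to reseal. The second step matters most.

1. Aspirate the drug at five minutes and rinse with warm PBS.
2. Incubate in prewarmed, drug-free medium at 37°C for 15 minutes. Use the same interval for every dish and report it with the pulse length.
3. Aspirate, add SDS/proteinase K buffer at room temperature, and scrape.
4. Add a hybrid-containing spike-in before immunoprecipitation.
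5. Divide each locus's percent input by the spike-in's percent input, then divide the treated value by the vehicle value. Assign labels from these ratios.

Neither the spike-in nor an RNase H control exposes extraction losses. Moreover, the nick mechanism is inferred, and the interval rests on limited evidence from human cancer lines. Make three checks before modeling.

First, compare immediate and delayed lysis at highly transcribed loci, where recovery should give larger gains.

Second, measure remaining cleavage complexes in parallel dishes. Lyse in 1% SDS without proteinase K, sonicate, and precipitate on ice with 0.1 volume of 2.5 M KCl. Wash and deproteinize the pellet, then quantify the same loci. If enrichment persists, test further intervals and take the shortest that approaches baseline, because hybrids may also decay.

Third, crosslink cells as the pulse ends and perform R-ChIP, the chromatin immunoprecipitation of catalytically inactive RNase H1. A gain found both there and in post-recovery DRIP was already present before washout.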